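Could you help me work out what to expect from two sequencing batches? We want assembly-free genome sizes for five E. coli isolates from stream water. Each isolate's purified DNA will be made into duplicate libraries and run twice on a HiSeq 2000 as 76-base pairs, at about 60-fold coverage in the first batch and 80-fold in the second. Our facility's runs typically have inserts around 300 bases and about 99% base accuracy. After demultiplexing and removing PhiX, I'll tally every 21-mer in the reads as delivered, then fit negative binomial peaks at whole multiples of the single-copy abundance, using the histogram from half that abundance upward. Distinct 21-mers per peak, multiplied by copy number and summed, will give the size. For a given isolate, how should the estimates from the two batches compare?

Let's start with where the peaks will land. A 76-base read holds 56 21-mers, so 60-fold and 80-fold base coverage become about 44-fold and 59-fold 21-mer coverage. At 99% accuracy, about 81% of 21-mers are error-free, which puts our single-copy peaks near 36 and 48, and our cutoffs near 18 and 24.

Could errors in the untrimmed reads distort the answer? They spoil about a fifth of our observations, but to inflate the size, tens of thousands of different false 21-mers would each have to recur around 20 times. A particular substitution at a single-copy site is expected only about 0.1 to 0.2 times. Systematic errors and errors in high-copy repeats recur more often, but should rarely get that far. Meanwhile, true 21-mers are seen less often without disappearing. Because we count distinct sequences under peaks whose positions are fitted, moving the peaks leaves their areas essentially unchanged.

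Next we can ask what library preparation adds or removes. PhiX is already filtered out, and 300-base inserts leave little adapter read-through in 76-base reads. Adapter dimers supply only a few distinct sequences, typically far beyond the genomic peaks. PCR and fragmentation make coverage uneven, but E. coli is near 50% GC, and the negative binomial accommodates moderate broadening. Some AT-rich islands may fall below the cutoff, yet both batches use the same libraries and the same relative cutoff, so that small loss should be similar. Any plasmid or replication-related copy imbalance is likewise shared through the DNA preparation.

We should therefore expect the two batches to give essentially the same size for each isolate, roughly within 1%, or a few tens of kilobases on a genome near 5 Mb. The deeper batch will have peaks about a third farther to the right and slightly better separated, without giving a systematically larger genome of any consequence.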